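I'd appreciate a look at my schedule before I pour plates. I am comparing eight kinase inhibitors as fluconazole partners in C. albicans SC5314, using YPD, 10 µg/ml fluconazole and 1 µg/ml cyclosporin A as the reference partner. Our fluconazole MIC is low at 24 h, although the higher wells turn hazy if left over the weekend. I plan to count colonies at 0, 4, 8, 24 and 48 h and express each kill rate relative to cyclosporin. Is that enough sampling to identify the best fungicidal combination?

The weekend haze suggests tolerance, meaning slow growth above the MIC over several days. That is what a good partner must abolish, and your schedule may end before failure becomes visible. Cyclosporin cultures can drop steeply on day one and be proliferating by day three, while a partner with the same initial drop keeps them undetectable. Move your 4 and 8 h plates to 72 h, and drop the relative rate as your score.

First, confirm the haze by reading the fluconazole MIC at 24 and 72 h. You are looking for more than a twofold increase.

Next, start replicate cultures around 10⁵ CFU/ml, including untreated and single-drug controls. Cyclosporin can stay as a check on early killing. Add fluconazole with 15 µg/ml brefeldin A for comparison at the end.

Take samples at 0, 24, 48 and 72 h from every flask. Wash the cells and plate them without drug, including 100 µl undiluted for a 10 CFU/ml limit. Keep plenty of dilutions on the last two days, or regrowth will give you uncountable lawns.

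Then rank the inhibitors using this formula:

Net kill = log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h).

Call three logs fungicidal. Alongside it, give the 24 h kill and the rebound, which is the final log count minus the lowest, judged against replicate differences. Inhibitors below detection share a rank until larger plated volumes or lower doses distinguish them. Continue sampling if the order remains unsettled.

Finally, incubate the best in a dose matrix for 72 h, resuspend, and spot 2 µl per well on drug-free agar. Look for recovery after 24–48 h, remembering that small spots miss rare survivors.

Cyclosporin regrowth rests on limited evidence and its cause is unknown, so watch that control closely. Your ranking will apply to these culture conditions only.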